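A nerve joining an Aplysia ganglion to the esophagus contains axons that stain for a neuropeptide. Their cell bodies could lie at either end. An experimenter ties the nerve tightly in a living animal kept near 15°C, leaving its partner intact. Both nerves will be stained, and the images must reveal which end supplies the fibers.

Staining reflects the initial store, plus deliveries, minus losses. On the connected side, deliveries may be small beside that store, so brightening may never appear. On the disconnected side, deliveries stop, but the store persists, probably until the axons degenerate. Transport speed therefore cannot set the wait, and a day or two is unreliable.

Fix at 72 hours and compare each segment with the intact nerve. Most cell bodies lie across the tie from the faded segment. This interval rests on limited evidence for one peptide, so try longer if nothing changes.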